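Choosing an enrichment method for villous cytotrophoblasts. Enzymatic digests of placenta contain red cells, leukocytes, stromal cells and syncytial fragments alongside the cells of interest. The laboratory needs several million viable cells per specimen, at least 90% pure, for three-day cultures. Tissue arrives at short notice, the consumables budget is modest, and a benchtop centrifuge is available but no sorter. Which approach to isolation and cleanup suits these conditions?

Sequential trypsin/DNase digestion followed by a Percoll gradient suits these conditions best. The reagents are inexpensive and keep well, the preparation takes about five hours, and term tissue commonly yields tens of millions of cells at around 90% purity.

Start with 30 to 50 g of villous tissue, scraped free of vessels, with the decidua and chorionic plate removed. Wash until pale, mince, and digest three times for 30 minutes at 37°C with shaking, using 0.25% trypsin and about 0.2 mg/ml DNase I in buffered HBSS. Spin each harvest through serum to stop the trypsin, then pool and filter at 100 µm.

Layer the suspension over a 5 to 70% Percoll step gradient and spin at 1,200 g for 20 minutes at room temperature, in a swing-out rotor with the brake off. Red cells sink, most debris stays high, and cytotrophoblasts collect at roughly 35 to 50%. Wash them, plate at 200,000 to 300,000 per cm² in medium with 10% serum, and rinse the next morning to remove syncytial fragments, which attach poorly.

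Check the first few preparations for cytokeratin 7, vimentin and CD45, with a nuclear stain so that fragments are not counted as cells. Repeat on day three, because fibroblasts divide while the trophoblasts do not.

If purity falls short, add magnetic depletion with anti-HLA-ABC, which binds stromal cells and leukocytes but spares villous trophoblast. It usually gives over 95% purity without a sorter, at some cost in yield and consumables, and is worth using routinely for cytokine studies, where a few macrophages can dominate. Brief preplating is cheaper but less dependable. For small first-trimester specimens, shorter digests and a smaller gradient conserve cells. Explant outgrowth is unsuitable because it favours extravillous cells and fibroblasts.

Frozen enzyme aliquots make short notice manageable, and the gradients can be poured during the digests.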